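Plentiful fuel can hide a shortage that makes capable cells look incapable. Stretched mouse muscle in a buffer of glucose and amino acids switches on growth signals without detectably making extra protein. Complete medium reveals the response, possibly by supplying more nutrients. Fly cells overproducing the signalling protein Hedgehog can secrete it poorly because its maturation consumes cholesterol, which they cannot make. The protein merely seems stuck to membranes. In both cases, the medium sets the ceiling.

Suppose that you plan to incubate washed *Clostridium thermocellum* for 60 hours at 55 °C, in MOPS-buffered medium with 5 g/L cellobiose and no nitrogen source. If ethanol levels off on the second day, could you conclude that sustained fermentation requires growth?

Here too, output is demanded on a restricted diet, so a shortage could set the limit. Nitrogen corresponds to cholesterol, though ammonium is possibly an enzyme activator rather than a reactant. Without it, fermentation stalls after about a day with half the sugar left, falsely suggesting dependence on growth. Full supplementation would restart growth, so restrict sulfur instead.

1. Keep urea, omit sodium sulfate and lower cysteine tenfold to 0.01 g/L.
2. Allow about one doubling, and measure from the plateau.
3. Base yields and rates on moles of cellobiose consumed minus half the moles of glucose released.
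4. Report rates by interval, since they decline, especially at 55 °C.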